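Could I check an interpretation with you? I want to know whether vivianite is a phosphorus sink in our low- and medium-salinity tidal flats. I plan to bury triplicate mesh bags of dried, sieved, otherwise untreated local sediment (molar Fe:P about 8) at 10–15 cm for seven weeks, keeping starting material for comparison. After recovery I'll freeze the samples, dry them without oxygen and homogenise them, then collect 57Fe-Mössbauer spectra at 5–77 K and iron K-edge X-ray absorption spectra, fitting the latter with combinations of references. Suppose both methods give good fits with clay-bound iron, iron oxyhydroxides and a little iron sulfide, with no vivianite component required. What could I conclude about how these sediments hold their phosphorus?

Both methods see iron, so I'd first translate their detection limits into phosphorus. Vivianite has three irons per two phosphates. At an Fe:P ratio of 8, putting every phosphorus atom into vivianite would involve only about 19% of the iron.

With clay Fe(II) overlapping its signal, Mössbauer could plausibly miss vivianite holding roughly 3–5% of the iron, and X-ray reference fitting is unlikely to do better. That corresponds to about 15–25% of the phosphorus, which would be a substantial sink. Agreement between the methods doesn't remove that shared limit, and any seven-week increase would be harder still to see. The oxyhydroxides may well carry phosphate, but their presence doesn't measure it, and organic and calcium-bound phosphorus are invisible here.

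So you could conclude that vivianite is at most a minor iron phase and probably doesn't hold most of the phosphorus. Whether it is an important sink, and what holds the rest, would remain open. For that, add sequential phosphorus extractions and elemental mapping, with vivianite-spiked sediment to establish your detection limit.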